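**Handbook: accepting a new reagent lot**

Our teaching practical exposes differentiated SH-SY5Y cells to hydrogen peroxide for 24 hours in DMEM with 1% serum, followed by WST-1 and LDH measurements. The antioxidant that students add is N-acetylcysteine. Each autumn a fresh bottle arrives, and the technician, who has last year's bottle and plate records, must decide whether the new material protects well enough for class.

Low-serum DMEM can hide protection by some compounds, such as carnosic acid, so unfamiliar candidates that fail deserve a retest in Neurobasal-A with antioxidant-free B27. Here the only test substance is N-acetylcysteine, which protects in both media. Use the ordinary DMEM assay.

1. Set an acceptance margin from past records, so that the new result cannot influence the standard.
2. Prepare both lots fresh at the same pH, because solution age and acidity could mimic a lot difference.
3. Add each at 1 mM with the usual peroxide dose for 24 hours. Include vehicle and peroxide-only wells to define the scale.
4. Read both assays with cell-free blanks, since thiols can reduce tetrazolium reagents directly.
5. Calculate 100 × (lot with peroxide − peroxide alone) / (vehicle − peroxide alone). Repeat on independent cultures to obtain a confidence interval for the difference between lots.
6. Accept the bottle if both lots protect and that interval lies within your margin. If only the new lot fails, reject it, because the old one shows that this substance works under these conditions.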